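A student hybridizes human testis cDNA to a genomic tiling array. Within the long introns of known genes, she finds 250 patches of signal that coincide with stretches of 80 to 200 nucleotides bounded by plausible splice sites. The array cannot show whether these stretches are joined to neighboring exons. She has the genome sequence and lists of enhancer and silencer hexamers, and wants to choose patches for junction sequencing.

**1. What should she calculate for each patch?**

She should measure its contrast with the surrounding intron, (De − Di) / max(De, Di), separately for each list. De is the proportion of sense-strand positions lying within any motif, excluding three nucleotides at each end of the candidate. Di is the equivalent for 100 nucleotides from each flank, pooled, after bypassing the nearest 20 upstream and 6 downstream. If both are zero, the score is zero.

**2. Suppose two patches each have silencer coverage of 0.10, with flanks at 0.25 and 0.10. Which is more promising?**

The first is, because it scores −0.6 and the second scores zero. Looking only inside them would give a tie. Real exons typically form a local dip in silencers and a local peak in enhancers, while pseudo-exons usually resemble their background. The gain from including flanks is greatest for silencers.

**3. Does the score settle whether a patch is spliced?**

No, it only sets sequencing priorities. Rarely included exons may show little contrast, and antisense Alu copies show silencer dips even when unspliced, so they need Alu pseudo-exons as controls.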